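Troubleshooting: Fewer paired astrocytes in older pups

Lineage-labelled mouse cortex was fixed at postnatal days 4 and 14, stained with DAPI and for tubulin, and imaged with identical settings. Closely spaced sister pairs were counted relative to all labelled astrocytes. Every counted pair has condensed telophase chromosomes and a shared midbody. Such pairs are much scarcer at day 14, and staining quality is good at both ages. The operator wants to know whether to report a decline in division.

Pair counts mislead when proximity alone defines a pair, since sisters in maturing cortex can apparently remain neighbours long after their birth. Here, the telophase chromosomes and midbody show that each pair was completing division at fixation. Old, stationary sisters cannot have entered the count.

Proceed with the ordinary analysis. Count each pair as one dividing cell, divide by the labelled astrocytes scored in that mouse, and compare ages with animals as the replicates. Report the lower telophase index as evidence of reduced division at day 14.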